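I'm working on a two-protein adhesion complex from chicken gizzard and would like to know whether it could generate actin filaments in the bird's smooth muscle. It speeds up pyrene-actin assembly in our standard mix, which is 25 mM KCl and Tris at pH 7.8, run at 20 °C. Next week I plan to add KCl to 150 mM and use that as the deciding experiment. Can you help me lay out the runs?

A chicken's body is near 41 °C, about twenty degrees warmer than your cuvette, and its cytoplasm is close to neutral. Your plan imposes the salt that screens electrostatic binding without the warmth and lower pH that help actin assemble. That can silence activated talin and vinculin, which nevertheless work in 100 mM KCl at mammalian temperature and pH. The evidence covers only that pair, and does not separate temperature from pH, so you will need to test whether yours behaves similarly.

1. Above all, set the bird's temperature, pH and salt together. Start at 41 °C, pH 7.0 and 100 mM KCl, refining these with values for your tissue. Include 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT.
2. Titrate the buffer at 41 °C. Choose MOPS, since Tris falls roughly 0.03 pH units with each degree. Prewarm the solutions and put a probe in the cuvette.
3. Try 1.5–2.5 µM actin by itself, diluting further if the lag is too brief to resolve.
4. Record actin alone, with each subunit and with both, varying one subunit over low micromolar concentrations. Divide every maximum slope by that of actin alone in the same conditions.
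5. Run your standard low-salt assay on the same aliquots. This shows whether the complex is active, which filament seeds cannot do. If both assays fail, examine the preparation and possible autoinhibition before drawing biological conclusions.
6. If the warm assay succeeds, increase KCl gradually toward 150 mM, holding temperature and pH fixed, to locate the limit.
7. Count filaments by TIRF to establish nucleation. Assess capping separately from elongation of about 100 pM spectrin-actin seeds, because it may survive when nucleation does not.
8. Repeat with profilin, which can strongly suppress nucleation, before proposing a role in muscle.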